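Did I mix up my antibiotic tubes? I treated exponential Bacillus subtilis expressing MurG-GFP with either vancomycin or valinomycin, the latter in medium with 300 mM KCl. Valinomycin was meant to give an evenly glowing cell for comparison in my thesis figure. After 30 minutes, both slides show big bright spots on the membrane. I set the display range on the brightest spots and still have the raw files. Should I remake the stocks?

Best answer: Keep the stocks for now, because both drugs should give large foci. MurG apparently binds without the membrane potential and follows fluid membrane domains. Valinomycin clusters those domains, so the protein concentrates on the membrane.

Your display range may be hiding the useful difference. Reopen the raw files and raise the brightness equally until you can see the many small foci in untreated cells. Discard cells that have lost phase density, then record large foci, small foci and cytosolic glow separately. Valinomycin should leave some small foci beside the large ones, whereas vancomycin should abolish them. Large foci with cytosolic glow are what you would expect from nisin.

Add a 10-minute sample, treated at an OD600 near 0.3, since fewer small foci survive longer valinomycin exposure. Include a KCl-only control.

These patterns are qualitative, so confirm what each tube does. Valinomycin should register with both DiSC3(5) and GFP-MinD. Vancomycin should freeze unclustered, membrane-bound GFP-MreB between frames 30 seconds apart, while movement continues under valinomycin.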